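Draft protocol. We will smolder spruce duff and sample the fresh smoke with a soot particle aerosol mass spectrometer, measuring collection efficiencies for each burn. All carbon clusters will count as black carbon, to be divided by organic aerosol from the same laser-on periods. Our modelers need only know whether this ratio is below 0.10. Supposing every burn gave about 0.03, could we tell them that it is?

Comments. Particles missing the laser are the usual concern, but your measured collection efficiencies account for them.

More interesting is that the detector heats material that heat can transform. A measurement can then manufacture what it counts, much as some polymerases create false DNA fragment ends, probably by priming internally. In smoldering smoke, the laser probably chars organics, and summing every cluster can overstate black carbon roughly tenfold.

To mislead you, however, that error would have to carry the result across your threshold. It adds black carbon, and you are testing a ceiling. If the inflated ratio is 0.03, removing the excess only takes it further below 0.10, so your conclusion would hold.

1. Run the burns as drafted.
2. Sum the clusters and divide by laser-on organic aerosol.
3. Report that the ratio is below 0.10, giving the reading as an upper bound.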